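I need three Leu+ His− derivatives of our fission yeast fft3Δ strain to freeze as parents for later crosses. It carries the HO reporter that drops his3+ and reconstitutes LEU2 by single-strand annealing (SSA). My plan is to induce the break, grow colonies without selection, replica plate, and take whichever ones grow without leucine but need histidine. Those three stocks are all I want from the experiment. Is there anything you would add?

Your plan will do the job. With this mutant and reporter, some colonies carry the SSA product yet fail on the leucine-free replica. That matters when you count repair pathways, because calling those colonies end joining understates SSA. You only need three that do grow, and overlooking others costs you nothing, so there is no reason to sequence the double negatives.

Pick a few well-separated Leu+ His− colonies, including a spare or two. Streak them to single colonies, confirm both phenotypes, and freeze three for your crosses.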